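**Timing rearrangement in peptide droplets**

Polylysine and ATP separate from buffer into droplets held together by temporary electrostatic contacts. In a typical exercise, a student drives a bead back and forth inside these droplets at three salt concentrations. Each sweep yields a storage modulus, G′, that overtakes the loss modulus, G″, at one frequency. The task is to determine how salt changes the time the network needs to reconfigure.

One intersection does not establish that there is only one relaxation. If fast conformational motion contributes more than roughly a quarter as much viscosity as network reconfiguration, the inverse crossover frequency lies nearer the fast time. It can then fall short severalfold or more and misorder the salt conditions.

Instead, fit both moduli simultaneously to two Maxwell components, G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²], using angular frequency ω and shared, nonnegative viscosities ηᵢ and times τᵢ. Compare conditions by the longer time.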